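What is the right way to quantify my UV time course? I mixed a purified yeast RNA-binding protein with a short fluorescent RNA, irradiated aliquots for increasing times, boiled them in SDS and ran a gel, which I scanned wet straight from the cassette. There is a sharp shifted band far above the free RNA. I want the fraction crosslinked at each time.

Divide the shifted band's intensity by the sum of the shifted and free bands in each lane, using an unsaturated scan and subtracting local background. Plot that fraction against irradiation time.

Extra care is needed when labelled RNA is imaged on nitrocellulose, because some products retain non-crosslinked RNA and inflate the apparent yield. You scanned the gel itself, so there is no membrane to retain anything, and the denaturing run has separated free RNA from the complex. The usual band ratio is the right measure.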